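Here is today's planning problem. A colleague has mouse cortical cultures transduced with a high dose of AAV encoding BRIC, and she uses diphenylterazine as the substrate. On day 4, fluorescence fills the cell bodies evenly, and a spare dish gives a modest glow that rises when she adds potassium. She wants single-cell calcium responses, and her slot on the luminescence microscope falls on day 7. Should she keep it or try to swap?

She should keep the slot and record as planned. Giving a dim reporter a few more days to accumulate is ordinary practice, and nothing here argues against it.

When would I tell you otherwise? I would worry if these neurons were strongly expressing Orange CaMBI 110. That sensor can collect into puncta, leaving cells that fluoresce but barely luminesce and no longer report stimulation. With lots of virus, you would aim for day 4, because even day 5 may be too late. The suspected cause, which remains unproven, is cross-linking through its two copies of a dimeric fluorescent protein.

But look at what she put in her dishes. BRIC carries a single monomeric fluorescent protein, so it lacks that route to clumping, and the CaMBI timetable does not carry over. Her spare dish also tells us that the indicator works.

So on day 7 she gives the cultures the usual health check, adds substrate, records a baseline and depolarizes. She then subtracts background and corrects for the fading baseline, as she normally would.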